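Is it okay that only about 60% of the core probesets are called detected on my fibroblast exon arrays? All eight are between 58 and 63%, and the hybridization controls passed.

Yes, that's normal. A single cell type expresses only part of the genome, so roughly 50 to 70% of core probesets detected at DABG p < 0.05 is reasonable. Your narrow spread is reassuring, since a poor array usually stands apart from the rest.

Hybridization controls don't report on RNA quality or labeling, so glance at the RLE plots and the positive versus negative control AUC, which is typically around 0.8 to 0.9. If those are consistent, carry on with all eight.

For splicing analysis, keep probesets detected in at least half the samples of one group, and require the gene to be expressed in both groups. Requiring every exon to be detected everywhere would discard your cleanest skipping events.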